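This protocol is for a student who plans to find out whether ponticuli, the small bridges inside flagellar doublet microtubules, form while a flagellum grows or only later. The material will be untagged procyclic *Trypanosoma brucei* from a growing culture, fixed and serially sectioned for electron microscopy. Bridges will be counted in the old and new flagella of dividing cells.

Comparisons of old and new flagella can mislead when the signal comes from a fusion protein. C-terminal tagging disrupts the old-flagellum enrichment of two ponticulus proteins in this life stage, and a slowly maturing fluorophore can make an early protein seem late. Here the genes are unaltered and the bridges are seen directly, so neither problem arises.

1. Fix and embed the culture by the usual procedure, and keep the sections in order. You will need the series to follow each flagellum.

2. Find dividing cells with two flagella. Each provides an old and a new axoneme that have passed through identical fixation and staining.

3. Trace both flagella towards their bases. The new one arises nearer the posterior end. Assign age by position, since using the bridges themselves would make the argument circular.

4. Choose clean transverse views, because oblique cuts blur the inside of a doublet and can hide a bridge. Apply one standard of image quality to both flagella.

5. Code the images and score each readable doublet for a bridge. Hiding the flagellum's age keeps expectations out of borderline calls.

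6. For each flagellum, divide the number of doublet profiles with a bridge by the number scored. Use several sections from comparable regions, so that no single slice decides the result.

7. Compare the old and new fractions within each cell, and repeat with independent cultures. Sections from one flagellum are repeated views of the same object and should be pooled.

8. Read the comparison at face value, as a statement about when the structure forms. Similar fractions support formation during growth. If old flagella contain bridges and growing ones largely lack them, conclude that ponticuli form late, with no further cell lines needed.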